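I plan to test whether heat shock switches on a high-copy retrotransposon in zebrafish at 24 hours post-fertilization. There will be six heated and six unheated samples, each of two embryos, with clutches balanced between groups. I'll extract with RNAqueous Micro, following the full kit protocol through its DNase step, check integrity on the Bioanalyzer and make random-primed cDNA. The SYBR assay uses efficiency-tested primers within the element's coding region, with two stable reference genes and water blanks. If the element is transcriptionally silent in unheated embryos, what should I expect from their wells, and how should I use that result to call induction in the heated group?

A silent element would give empty wells only if no other template were present. Your primers lie within its coding region, so they amplify genomic copies just as well as cDNA, and each cell carries many of those copies. The kit's DNase step reduces DNA without eliminating it. With a thousand copies per genome, for example, removing 99.9% still leaves about one target per cell, from tens of thousands of cells. The unheated wells could therefore give convincing curves with the correct melting peak despite complete silence.

Your existing checks would not reveal this. Water blanks contain no embryo DNA, the Bioanalyzer will not detect such traces, and abundant reference transcripts are barely affected by them. Balanced clutches take care of inherited copy number, and tested efficiencies and stable references deal with the usual quantification errors.

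Nor can you assume that the background cancels between groups. DNase efficiency varies among tubes, and heat shock can alter development, cell death and RNA yield, changing the amount of residual DNA per unit of reference RNA. That could mimic induction, while a high DNA background could hide a real response. Any fold change against a silent control would largely reflect how much DNA survived in that control.

You should expect the unheated wells to amplify, and there is a substantial risk of a wrong call if you treat that as baseline expression. Split every DNase-treated sample, heated and unheated, into matched reactions with and without reverse transcriptase. Silence predicts similar Cq values in each unheated pair. Call induction if the heated samples consistently amplify well ahead of their own no-RT partners, ideally by five cycles or more, and their reference-normalized signal, after subtracting the no-RT quantity on a linear scale, exceeds that of the controls. If the unheated pairs are indistinguishable, report RNA as undetectable above DNA background there and give no fold change.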